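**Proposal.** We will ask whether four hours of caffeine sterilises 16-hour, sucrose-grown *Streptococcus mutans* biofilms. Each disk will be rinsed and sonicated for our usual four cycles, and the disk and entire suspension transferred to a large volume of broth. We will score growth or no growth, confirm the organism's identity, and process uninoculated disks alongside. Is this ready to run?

**Review.** Contamination could imitate survival, but the blank disks and identification cover that.

Sonicating after treatment raises another thought, because cells that stay joined are undercounted when each group is scored as one. Caffeine can toughen these biofilms within four hours, apparently by inducing a lectin that holds cells to the matrix. For colony counts, you would need dispersal calibrated on the most resistant treated group to avoid exaggerating killing.

That error requires a count, though, and you are asking only whether anything survives. Aggregates may well remain, but they all enter the broth, where living cells can grow whether attached or free. Keep the four cycles and run it as written.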